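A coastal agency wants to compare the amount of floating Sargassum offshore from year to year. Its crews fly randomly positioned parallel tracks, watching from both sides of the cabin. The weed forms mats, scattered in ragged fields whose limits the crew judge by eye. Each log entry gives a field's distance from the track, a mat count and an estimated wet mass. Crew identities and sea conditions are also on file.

Imagine a field of six mats weighing one tonne each. Lying across the track, it may become two entries of three tonnes, one from each window. Lying far away, it becomes one entry of six tonnes. Entries have halved and their size has doubled, yet both versions contain six mats and six tonnes.

Conventional distance analysis reads this as a failure to spot small, remote fields and replaces each mass B with B/p, where p is fitted detectability. If distance caused no losses, the result is too large by the factor Σ(B/p)/ΣB. Neither a good fit nor a field-size covariate protects against this.

We need a quantity that overlooking weed reduces but relabelling leaves alone. Summed mats and summed mass both qualify.

First, therefore, cut distance into equal intervals and graph both sums beside entry count and mats per entry, for each year and overall. Place mats by their own positions if these were logged. Fewer, larger entries with steady sums point to regrouping. Resample whole tracks to see whether chance or one enormous field could mask a downward slope.

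Second, let those sums choose the estimator. Falling sums call for a narrower width or a detection function, ideally for single mats with mass as a covariate. Sums that hold steady to distance w justify a strip transect. Tracks of total length L cover 2wL, so

D = ΣB/(2wL),

counting only mass within w. Including entire fields that overlap the edge raises absolute density, although it is tolerable in a consistent index. Obtain intervals by resampling tracks, and repeat with smaller w to check stability.

Third, make years comparable. Calibrate crew members from independent estimates of shared mats and their entry counts on shared flights. With log links, model mass per entry as gamma and entry counts as Tweedie, giving the latter log effort and log observer efficiency offsets. Choose among wind, haze, swell and similar terms by AIC, inspect simulated residuals, and give sparse strata random space-time interactions. Take the area-weighted sum of the two predictions' product under fixed conditions, carrying forward both models' errors.

Even detection need not be complete detection, so the result remains a relative index.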